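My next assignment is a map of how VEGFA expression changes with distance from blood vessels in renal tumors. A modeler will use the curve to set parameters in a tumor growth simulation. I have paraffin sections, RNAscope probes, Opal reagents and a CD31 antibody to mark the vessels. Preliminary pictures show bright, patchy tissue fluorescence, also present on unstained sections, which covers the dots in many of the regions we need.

Photobleach after hybridization and AMP1–3, before the first HRP reagent or Opal. That is my plan, because completed trees withstand the treatment reasonably well, while bleaching before the probes bind would feed undercounts into the model. I will use fresh 4.5% hydrogen peroxide with 24 mM NaOH in PBS for 30 minutes over a white lightbox, then wash thoroughly and develop. Evidence on signal retention is thin, so before fitting any curve I will check that POLR2A counts hold against an adjacent unbleached section.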